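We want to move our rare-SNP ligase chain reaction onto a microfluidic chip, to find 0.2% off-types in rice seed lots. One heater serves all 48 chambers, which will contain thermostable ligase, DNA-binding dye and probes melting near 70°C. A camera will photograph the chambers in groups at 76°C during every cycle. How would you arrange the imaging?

Best answer: Your imaging schedule also sets how long the chemistry runs. Whenever a catalyst is present during measurement, time spent getting a cleaner signal is available for making the wrong product too.

All 48 chambers stay at 76°C until the last photograph. In tube assays, ligase probably joins briefly bound probes even 5–10°C above their predicted Tms, and those products amplify. If your chip behaves likewise, pure seed will give earlier signals, and slightly mixed lots will be indistinguishable from it.

Make the whole imaging hold as short as reliable readings permit, using few fields and little averaging. The limited evidence from ordinary cyclers is that ten seconds more can cost about threefold in detection and quantification limits. Also trim one probe on each strand to a Tm of 65–67°C.

On a chip this remains a suspicion, so compare your fastest schedule with one ten seconds slower, running frequency standards and about 25 wild-type reactions under each. Convert the wild-type mean threshold cycle minus three standard deviations into a frequency, and keep whichever schedule gives the lower value.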